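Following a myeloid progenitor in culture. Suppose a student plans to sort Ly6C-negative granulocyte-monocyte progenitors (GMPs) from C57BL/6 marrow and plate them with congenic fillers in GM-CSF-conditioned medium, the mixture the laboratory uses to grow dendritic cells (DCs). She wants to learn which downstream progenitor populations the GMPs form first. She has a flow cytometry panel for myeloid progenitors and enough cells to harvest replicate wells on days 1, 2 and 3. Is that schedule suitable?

The schedule is suitable, because a harvest should coincide with the cells being sought. GMP cultures in this medium need about three weeks when the goal is a crop of DCs. Those cells peak after the second week, much later than DCs from monocyte-dendritic cell progenitors, and stopping at one week underrates the culture. This student, however, is looking for the first downstream progenitors. They appear within days, and DC yield plays no part in her question. A three-week culture would show her distant descendants long after the transitions of interest.

The experiment runs in six steps.

1. Reanalyse a portion of the sorted GMPs with the full panel. This records the starting phenotype and shows whether any downstream cells came through the sort.
2. Seed separate wells for each harvest. One working arrangement is 500 progenitors and 50,000 congenically distinct marrow fillers per well of a 48-well plate, in DMEM-based medium with 7% fetal bovine serum and 3% GM-CSF-conditioned medium.
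3. Collect whole wells on days 1, 2 and 3. Donor cells will be few at this stage, so pool wells where necessary and note how many were combined.
4. Stain with a viability dye, antibodies to both CD45 alleles and the progenitor panel, including markers such as c-Kit, Ly6C and CD115. Use fresh marrow to help position the gates.
5. Select live donor cells by their congenic marker before classifying them. The fillers contain progenitors of their own, which would otherwise be mistaken for GMP progeny.
6. Record the number and proportion of donor cells in each progenitor gate, and compare successive days to see the order in which the populations emerge.

A scarcity of DCs in these samples is expected and is no reason to prolong the experiment. The student should sample on the three days she proposed and finish on day 3.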